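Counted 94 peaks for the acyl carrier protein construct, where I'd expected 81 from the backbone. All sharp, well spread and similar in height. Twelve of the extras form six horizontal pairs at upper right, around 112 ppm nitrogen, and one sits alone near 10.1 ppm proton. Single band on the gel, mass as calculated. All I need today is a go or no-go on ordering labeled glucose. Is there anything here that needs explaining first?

It's a go. All 13 extra peaks are what you'd expect from side chains in a normal HSQC.

The six horizontal pairs near 112 ppm are the side chain amides of asparagine and glutamine. Each has two protons on one nitrogen, so it gives two peaks at the same nitrogen shift. The lone peak near 10.1 ppm is almost certainly a tryptophan indole NH, which usually sits around 129 ppm in nitrogen. Subtract those and you have exactly your 81 backbone peaks. A glance at the sequence, including any tag remnant, should show six asparagines and glutamines in total and one tryptophan.

Sharp, dispersed peaks of similar height indicate a folded protein in one main state. Together with the correct mass, that also argues against the mixture of apo and holo forms that these proteins can give.

For the labeled prep, 2 g of uniformly labeled carbon-13 glucose and 1 g of nitrogen-15 ammonium chloride per liter of M9 is the usual starting point. If your current prep used more glucose, try a small unlabeled culture at 2 g per liter while you wait for delivery, so you know what yield to expect. Aim for about 0.5 to 1 mM protein for the assignment experiments.

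Keep the strain and induction conditions the same, because E. coli can attach the phosphopantetheine arm to a varying extent, adding 340 Da. Once the new batch is ready, overlay its HSQC on this one before starting the 3D experiments.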